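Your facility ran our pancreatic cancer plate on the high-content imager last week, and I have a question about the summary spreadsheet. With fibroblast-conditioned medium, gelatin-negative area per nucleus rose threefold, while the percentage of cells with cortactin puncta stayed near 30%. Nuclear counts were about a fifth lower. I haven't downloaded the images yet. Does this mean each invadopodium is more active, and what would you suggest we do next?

Not necessarily. More degradation per invadopodium is possible, but the 30% only tells you how many cells have puncta. Each positive cell could have more of them, or they could have formed earlier. A fifth fewer nuclei would by itself raise the ratio 1.25-fold, so total dark area still rose about 2.4-fold.

I would proceed in this order:

1. Download the images and analysis masks for a few wells per condition. Dots beneath cells support invadopodial activity, whereas diffuse fading suggests soluble proteases and angular, bright-edged gaps suggest tearing. Check whether clumped nuclei were undercounted or cells have detached.
2. If you see dots, reanalyse for puncta per positive cell, hole number and hole size. This needs no new plate.
3. Repeat with both media, with and without 10 to 25 µM GM6001, matching serum and including cell-free wells. Fibroblasts secrete proteases, so the conditioned medium might digest gelatin by itself. Stain for Tks5 alongside cortactin, since cortactin puncta alone are not specific.

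If puncta numbers are unchanged and the extra loss is focal, cell-dependent and blocked by GM6001, use live imaging to distinguish faster digestion from longer lifetime or greater turnover. Until then, describe the result as increased gelatin loss per cell.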